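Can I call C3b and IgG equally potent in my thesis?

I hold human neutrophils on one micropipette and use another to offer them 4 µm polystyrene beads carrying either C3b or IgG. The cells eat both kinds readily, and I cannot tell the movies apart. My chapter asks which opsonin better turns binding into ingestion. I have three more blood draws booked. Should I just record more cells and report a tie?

Spend those draws on a suspension assay. Hand-delivered C3b beads can go in as readily as IgG beads, yet after free mixing many stay on the surface while most bound IgG beads enter. Firmer, longer contact may be why, though that is unproven. More movies would not expose the difference.

Couple an Atto647 oligonucleotide covalently to your beads, coat at matched densities, and include unopsonized beads. Shake roughly ten per cell without serum at 37°C for 10–25 minutes, using coatings that keep uptake below its plateau. Put the tubes on ice and halve each. One half gets buffer, and the other gets the complementary oligonucleotide bearing BlackBerry Quencher at 1 µM final. Fix after ten minutes on ice.

By flow cytometry, obtain background-subtracted means for all neutrophils, quenched (Q) and unquenched (U). With r as the corresponding ratio for free beads, the fraction inside is (Q/U − r)/(1 − r), assuming unchanged dye brightness. Rank that within each donor, since percent-positive counts hide surface beads. Verify location by confocal microscopy, and use your movies to describe the mechanics.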